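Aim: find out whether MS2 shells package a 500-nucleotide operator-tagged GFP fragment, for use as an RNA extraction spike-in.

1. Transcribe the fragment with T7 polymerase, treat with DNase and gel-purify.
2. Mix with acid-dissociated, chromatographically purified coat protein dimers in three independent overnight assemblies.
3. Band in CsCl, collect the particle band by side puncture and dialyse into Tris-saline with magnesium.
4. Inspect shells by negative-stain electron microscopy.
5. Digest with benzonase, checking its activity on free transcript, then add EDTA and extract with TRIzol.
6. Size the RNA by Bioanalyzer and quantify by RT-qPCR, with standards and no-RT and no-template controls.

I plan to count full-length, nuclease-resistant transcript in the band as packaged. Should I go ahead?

What could put full-length, nuclease-resistant transcript in the particle band without its being inside a shell? Free RNA is my first candidate, but it is much denser than MS2 particles in CsCl and should move well away from them. Side puncture limits carryover, and any remaining free transcript still faces benzonase.

RNA stuck to shell exteriors or buried in coat protein aggregates deserves more thought, because digesting free transcript does not test for that protection. However, concentrated CsCl weakens electrostatic binding, and gross aggregation should be visible by electron microscopy. A coat dimer bound to the operator would shield only a short stretch. Such fragments might yield a qPCR signal, but they would not run at 500 nucleotides on the Bioanalyzer. An impostor would have to survive the salt, band with shells and protect essentially the whole molecule, which seems unlikely to account for much material.

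I also wonder whether the digest could fail in the sample while working on the control. Residual caesium salt could inhibit benzonase, but dialysis removes it and supplies the magnesium the enzyme needs. Digestion after the shells are opened is unlikely too, since EDTA and TRIzol stop the enzyme. Template DNA is addressed by DNase, gel purification and the no-RT control. RNA carried over with the coat protein should be largely removed by chromatography and would not amplify with GFP primers. Finally, packaging might not depend on the operator, and some shells might be empty, but neither would undermine the claim that this fragment is enclosed.

I would go ahead as planned. Density, morphology, nuclease protection, length and sequence identity cover one another's weaknesses well, and I am fairly confident that the risk of mistaking external RNA for packaged transcript is low.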